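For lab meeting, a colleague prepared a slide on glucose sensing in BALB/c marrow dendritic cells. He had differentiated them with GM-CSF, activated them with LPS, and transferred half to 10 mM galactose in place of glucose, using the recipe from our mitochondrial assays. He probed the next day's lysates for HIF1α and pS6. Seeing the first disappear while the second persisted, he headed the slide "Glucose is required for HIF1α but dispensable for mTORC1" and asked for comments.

Repeat the experiment with glucose lowered and nothing substituted before calling it dispensable. Nitric oxide normally blocks respiration in these activated cells, but they stop making it in galactose. Respiration then supplies enough energy to keep AMPK from inhibiting mTORC1. Persistent pS6 is thus expected even though mTORC1 is sensitive to glucose shortage.

The repeat should go as follows.

1. Allow 8 hours with LPS in complete medium, because the cells need glycolysis to become activated.
2. Wash them into medium containing dialysed serum and 10, 4, 2, 0.5 or 0 mM glucose. This is the step that decides the claim. If cells are scarce, keep the control and one arm at 0–2 mM.
3. Retain 10 mM galactose for comparison. Add a glucose-plus-galactose dish to exclude direct effects of galactose, and a 20 nM rapamycin dish to mark full inhibition.
4. Collect after about 20 hours, confirm viability, and probe pACC, pS6K, pS6 and HIF1α together.
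5. Check metabolism in parallel wells. Glycolysis is basal acidification minus acidification after 2-deoxyglucose, and it should drop in galactose. ATP-linked respiration is basal oxygen consumption minus consumption after oligomycin, and it should climb.
6. Confirm HIF1α activity using Phd3 mRNA, as Hif1a mRNA does not follow the protein.

If low glucose increases pACC and weakens pS6K and pS6 in living cells, the heading should say that mTORC1 does depend on glucose. His original blot remains useful, because it shows that HIF1α can be lost while mTORC1 is still active. The route behind that separate glucose requirement is unresolved.

He should replicate with fresh marrow and confine the claim to about a day after activation. The expected pattern is qualitative, and it has not been established for the first few hours.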